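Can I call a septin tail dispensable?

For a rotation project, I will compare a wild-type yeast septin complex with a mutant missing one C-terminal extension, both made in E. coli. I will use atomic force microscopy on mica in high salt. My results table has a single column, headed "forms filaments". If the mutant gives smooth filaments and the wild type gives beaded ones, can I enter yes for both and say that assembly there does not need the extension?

Yes, you can. The ordinary reading is right for the question in your table.

The time to worry is when a missing feature is used to locate a domain. In at least one yeast septin complex from E. coli, filaments on mica in high salt have regular dots that disappear with certain extension deletions. Those dots are thought to be lipid that survived purification, though they might be protein or detergent. A deletion takes away both the extension and anything stuck to it, so anyone claiming that the beads are the extension should first test both constructs for lipid and detergent.

You are scoring only whether filaments form. A smooth filament is still a filament, whatever the beads on the wild type are made of, so run the usual comparison.

1. Confirm the deletion by sequencing, and check on a gel that the purified mutant complex contains all its subunits, including the shortened one.
2. Bring both complexes to the same concentration in the same buffer, and give them the same incubation time, so that the deletion is the only intended difference.
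3. Deposit each on freshly cleaved mica and scan with comparable settings, keeping the force low enough to avoid breaking filaments.
4. Decide beforehand what counts as a filament, such as a continuous strand several complexes long. Apply that rule to several fields for each construct.
5. Repeat with an independent preparation, and state the surface, salt and protein concentration with the result, since those are the conditions your conclusion covers.

You need no lipid extraction or extra detergent wash for this. If the mutant meets your filament criterion, enter yes and write that the extension is dispensable for assembly on mica in your buffer.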